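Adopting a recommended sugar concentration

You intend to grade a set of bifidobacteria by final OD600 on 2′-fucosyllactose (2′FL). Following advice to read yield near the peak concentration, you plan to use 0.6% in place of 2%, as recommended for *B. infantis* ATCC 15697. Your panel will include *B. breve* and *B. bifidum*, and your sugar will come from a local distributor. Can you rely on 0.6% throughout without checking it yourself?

No. The optimum of 0.4–0.8%, with nearly double the OD seen at 2%, applies to ATCC 15697 on BASF 2′FL in anaerobic microplates of modified MRS lacking acetate and Tween 80. Another strain or supplier may give a different optimum, or no decline at all.

For a quick check, put each strain on 0.6% and 2% on the same plate, with identical medium strength. Incubate for 72 hours, resuspend, and record OD and pH.

- If 2% reads as high or higher, there is no sign of the problem, although a peak could lie between the two.
- If 2% reads clearly lower, it understates that strain's attainable OD.
- If those lower-reading wells are also more acidic, repeat with more buffer. Otherwise, acidification alone is unlikely to be responsible.

Whenever you see a drop, and before labelling any strain weak or moderate, test 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2%. Grade that strain near its own peak and state the concentration used.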